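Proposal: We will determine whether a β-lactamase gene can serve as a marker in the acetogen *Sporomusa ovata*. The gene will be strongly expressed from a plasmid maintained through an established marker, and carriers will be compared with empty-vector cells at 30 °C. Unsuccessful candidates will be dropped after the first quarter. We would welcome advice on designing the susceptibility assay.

Review: Dropping a candidate is final, so much depends on what counts as unsuccessful. A screen confined to one condition confuses "ineffective here" with "ineffective anywhere". If your assay becomes ampicillin agar alone, you could lose a workable gene and never know it.

A marker that fails on one drug's plates may still function with an analogue or in broth. Both are true of ampR in *Eubacterium limosum*, whose carbenicillin window spans only about 15–25 µg/ml. As the cause is undetermined, neither that drug nor that dose can be assumed for *Sporomusa*.

Please specify independent titrations of ampicillin and carbenicillin, in solid and liquid media, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Add intermediate doses just below any step that halts both strains. Validate promising doses with new transformants and a no-DNA control, and drop the gene only after all four combinations fail.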